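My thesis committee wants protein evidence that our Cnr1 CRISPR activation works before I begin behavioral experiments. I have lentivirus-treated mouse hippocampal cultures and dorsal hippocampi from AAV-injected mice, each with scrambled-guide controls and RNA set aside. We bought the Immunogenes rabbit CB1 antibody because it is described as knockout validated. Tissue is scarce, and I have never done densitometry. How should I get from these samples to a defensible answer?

The decision that matters most is which band you measure. Expect a strong band around 33 kDa that hardly changes with activation, and a weak one around 45 kDa that increases about two- to fivefold in culture. In well-transduced hippocampus, expect closer to a doubling. Loss in a knockout shows dependence on Cnr1, without promising a response to extra transcript.

1. Before blotting, write down that ~45 kDa is your primary readout. Relying on the strong band could make a working system look like a failure.
2. Run a dilution series of each sample type and find where each band's signal is proportional to the amount loaded. Use two exposures if necessary, because a saturated band looks constant regardless of the biology.
3. Run activated samples alongside their controls. Draw a separate box around each band, subtract background, and divide by the lane's loading signal.
4. Divide each value by the scrambled-guide mean for the same band and sample type. Show both bands in your figure.
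5. Avoid pooling the bands. When a fraction f of the signal rises F-fold, the sum changes by 1 + f(F − 1). Doubling a band that holds 15% of the signal would give just 1.15-fold.
6. Run qPCR on your saved RNA. Look for agreement in direction, since protein need not rise in proportion.
7. Confirm the increase another way. You could use the Cayman anti-CB1 antibody, or test whether an agonist suppresses synaptic transmission more strongly in slices from activated mice.

The evidence for this pattern is limited, and other laboratories' findings are mixed. Check it in your cultures before spending tissue, and include knockout lysate if you can get some. Finally, label the bands by apparent mass. Glycosylation or splicing might explain them, but calling the lower one immature or nonspecific would require further tests.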